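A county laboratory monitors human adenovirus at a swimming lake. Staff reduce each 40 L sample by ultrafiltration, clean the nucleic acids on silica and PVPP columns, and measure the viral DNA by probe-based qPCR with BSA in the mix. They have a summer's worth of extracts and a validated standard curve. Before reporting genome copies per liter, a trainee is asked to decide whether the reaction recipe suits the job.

**1. When is BSA alone a doubtful choice?**
It may barely relieve humic inhibition in one-step RT-qPCR of RNA viruses from water concentrates. There, also adding T4 gene 32 protein at 25 ng/µL can help, probably by assisting reverse transcription.

**2. Does that apply here?**
No. Adenovirus has a DNA genome, so nothing is reverse transcribed, and no benefit is expected.

**3. How should the trainee proceed?**
Keep the BSA recipe and quantify as usual. Findings on additives differ among laboratories, so retain the ordinary check of target DNA spiked into extract and water.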